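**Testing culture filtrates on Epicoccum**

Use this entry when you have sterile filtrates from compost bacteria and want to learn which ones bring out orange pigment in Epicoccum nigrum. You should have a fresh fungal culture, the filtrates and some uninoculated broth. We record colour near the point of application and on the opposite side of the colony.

1. Pour base agar containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, and add no carbon or nitrogen. This matters most, because even routine minimal agar grows a mat on which an active sample can look inactive. Each cell in a mat may receive too small a dose.
2. Cut a 15 mm well, fill it with fungal nutrient agar and inoculate it. The plug sustains the colony while the outgrowth stays sparse.
3. Keep an untreated plate. The approach has qualitative support from just one other fungus, and it is unsuitable if our strain fails to spread or colours by itself. Do not enrich the base as a precaution, since that restores the mat.
4. Apply 10 µL of filtrate beside the thin outgrowth. Treat another plate with uninoculated broth, because broth ingredients could affect colour.
5. Compare the near and far sides daily. Look closely, as filtrate tends to act more weakly than a living colony.
6. Repeat doubtful tests with sparser mycelium, because faint colour may reflect underdosing.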